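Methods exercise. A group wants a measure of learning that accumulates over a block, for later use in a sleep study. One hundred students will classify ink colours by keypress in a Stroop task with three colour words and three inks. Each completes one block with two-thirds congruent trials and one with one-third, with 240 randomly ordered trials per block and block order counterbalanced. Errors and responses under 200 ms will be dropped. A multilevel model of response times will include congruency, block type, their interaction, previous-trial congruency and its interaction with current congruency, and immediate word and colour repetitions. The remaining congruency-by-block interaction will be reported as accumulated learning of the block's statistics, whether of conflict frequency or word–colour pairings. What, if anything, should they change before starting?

Begin with what the two blocks contain. In the mostly congruent block, each word appears in its own colour two-thirds of the time and in each other colour one-sixth of the time. In the other block, all pairings are equally likely. Conflict frequency and pairing frequency are confounded, but the group accepts either kind of learning, so that is harmless.

Counterbalancing handles general practice, although carryover may dilute the effect. Dropping errors and anticipations is ordinary, and one hundred students should give a reasonably precise average. The model also covers adjustment to the preceding trial and immediate repetitions.

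Now imagine a student who accumulates nothing. On seeing a word, she merely retrieves the response she made the last time it appeared, and is faster if that response is correct again. In the mostly congruent block, this helps on two-thirds of congruent trials but only one-sixth of incongruent trials. In the other block, it helps on one-third of each. Her Stroop effect therefore differs between blocks, exactly as the proposed measure of learning requires.

Would the repetition terms catch her? With three words, the last appearance was the immediately preceding trial only about a third of the time. Most of her retrieval thus escapes the model and can enter the interaction. That matters for a sleep study, because memory for one recent event may behave quite differently overnight from accumulated knowledge.

I would keep the task and change the model before starting. Add whether the current response matches the one given at the word's most recent appearance, together with that match's interaction with the number of intervening trials, coding both before excluding any trials. I am confident the present model permits this confound, though its size is unknown, and results differ between labs on how much of the interaction such retrieval explains. Treat the surviving interaction as evidence of learning beyond the latest episode, and expect it to be smaller.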